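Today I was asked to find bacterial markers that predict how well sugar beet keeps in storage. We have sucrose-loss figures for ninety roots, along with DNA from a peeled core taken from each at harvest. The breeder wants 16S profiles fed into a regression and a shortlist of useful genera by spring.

My regression needs real bacterial counts, and these cores are mostly beet DNA. Ordinary primers would largely read organelles. I'll pilot chloroplast-discriminating V5–V7 primers with size selection and classify what comes back. Other labs get anything from nearly clean libraries to over 90% host, so I must check beet itself.

If host reads remain high, I'll put beet-matched oligos with 3′ C3 spacers into the first PCR to block the rRNA genes of chloroplasts, mitochondria or both, as the pilot dictates. Modelling waits until resequencing confirms the gain.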